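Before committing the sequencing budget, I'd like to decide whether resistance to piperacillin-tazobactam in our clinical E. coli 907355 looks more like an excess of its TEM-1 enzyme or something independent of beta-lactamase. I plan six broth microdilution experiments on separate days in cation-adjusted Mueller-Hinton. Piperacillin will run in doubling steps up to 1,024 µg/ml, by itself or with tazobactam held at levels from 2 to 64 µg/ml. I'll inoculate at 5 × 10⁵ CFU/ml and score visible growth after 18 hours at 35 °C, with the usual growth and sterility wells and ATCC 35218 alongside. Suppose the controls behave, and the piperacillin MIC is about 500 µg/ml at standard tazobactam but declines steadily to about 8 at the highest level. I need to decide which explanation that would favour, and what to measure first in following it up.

Tazobactam is consumed as it inactivates TEM-1, so a large enzyme pool can overwhelm the standard 4 µg/ml yet yield to more. Resistance independent of beta-lactamase should leave the MIC on a high plateau. Could tazobactam itself be inhibiting growth? Its activity against E. coli is weak, generally requiring more than 64 µg/ml, so it would poorly explain a steady decline beginning at much lower levels. A roughly 60-fold drop, ending near ordinary susceptible values, leaves little resistance to explain otherwise.

The result favours excess TEM-1. I'll first measure nitrocefin hydrolysis per milligram of lysate protein against ATCC 35218, then, if it is elevated, check blaTEM copy number by qPCR.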